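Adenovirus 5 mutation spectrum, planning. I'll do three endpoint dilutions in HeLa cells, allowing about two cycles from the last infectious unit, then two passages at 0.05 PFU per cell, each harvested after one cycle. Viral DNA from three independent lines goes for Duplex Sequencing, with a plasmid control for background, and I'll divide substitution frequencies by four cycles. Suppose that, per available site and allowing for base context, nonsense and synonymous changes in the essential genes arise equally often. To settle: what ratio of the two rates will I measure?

Follow a genome that has just acquired a stop codon in an essential gene. It sits in a nucleus among thousands of intact genomes, which supply the polymerase, capsid and packaging proteins it needs. It is copied and packaged much like its neighbours, so if you harvest now, you will sequence it as readily as a synonymous mutant.

If you passage it, its circumstances change. It enters the next cell in a sound capsid, but at 0.05 PFU per cell it has only about a 5% chance of sharing that cell with an infectious helper. Alone, it makes no progeny, and its input DNA is swamped by the thousands of copies made in productive cells. Particles that don't score as plaques may add some rescue, but that would have to be common to preserve these mutants. Early spread from your last infectious unit imposes much the same filter, although local coinfection may soften it. A synonymous mutant passes through every transfer.

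Selection is therefore large even over this short history. Synonymous changes accumulate for four cycles, whereas nonsense changes mostly represent the last one, yet you divide both by four. Your DNA preparation matters somewhat: a mutant lacking a late structural protein can still replicate its DNA alone, so total cellular DNA can retain two cycles' worth of those mutations, while packaged DNA retains about one. Unsubtracted sequencing background would also pull the ratio towards 1.

You should measure a nonsense-to-synonymous ratio of roughly 0.25, perhaps 0.3 with rescue, despite equal underlying rates. It could approach 0.5 for late genes in total cellular DNA. Use nuclease-treated virions, subtract the plasmid background, and divide synonymous frequencies by four but lethal nonsense frequencies by about one. Dividing everything by four will underestimate the overall rate and deplete the spectrum of damaging changes.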